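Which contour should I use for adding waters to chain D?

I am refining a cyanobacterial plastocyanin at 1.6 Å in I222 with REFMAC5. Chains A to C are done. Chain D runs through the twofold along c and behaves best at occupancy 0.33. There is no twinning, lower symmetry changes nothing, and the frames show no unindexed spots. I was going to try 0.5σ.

At 0.5σ you will see D and its symmetry image together, and could mistake side chains for waters. Separate them first. Assuming packing and symmetry permit, triple a, triplicate A to C, and place one D clear of its mates, everything at unit occupancy. Reindex to (3h, k, l). Now make sure even unobserved reflections carry free-R flags, leaving old flags unchanged, since REFMAC5's filling of those terms does the separating. Build near 1.5σ, keeping the triplicates identical and trusting chemistry over this model-biased map. Then fold back to the real cell, reset D and its waters to 0.33, refine against your original data and deposit.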